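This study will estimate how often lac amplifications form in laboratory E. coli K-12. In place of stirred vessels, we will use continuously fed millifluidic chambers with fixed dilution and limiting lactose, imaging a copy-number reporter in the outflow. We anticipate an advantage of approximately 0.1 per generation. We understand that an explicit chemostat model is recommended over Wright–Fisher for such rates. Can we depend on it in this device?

A quick Wright–Fisher fit would risk reporting the right advantage alongside a severalfold excessive formation rate. In a simulated conventional chemostat at this selection strength, the excess is three- to fivefold, and the credible region excludes the truth even when effective population size is matched. Fitting the chemostat explicitly cures both faults in simulation. Our chambers might behave differently, so we will size the bias for their settings. Accuracy in living cells is a further question, which takes a direct measurement to answer.

1. We will measure chamber volume, dilution rate D, feed lactose S₀, yield Y, half-saturation constant k and ancestral maximum growth rate r.
2. We will model ancestral cells, amplified cells and other beneficial mutants with growth gᵢ = rᵢS/(S + k), density dxᵢ/dt = xᵢ(gᵢ − D) and lactose dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Divisions, washouts and mutations will be Poisson draws over short intervals.
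3. We will define a generation as ln(2)/D and the advantage as s = ln(2) × (r_variant/r_ancestor − 1).
4. We will train a neural posterior estimator on this simulator and apply it to the imaged frequencies.
5. We will generate about five chamber trajectories with known parameters near those estimates and fit both models, noting each ratio of estimated to true rate and whether the intervals contain the truth. Wright–Fisher will be acceptable for routine runs if it passes.
6. Should it fail, and the full model prove too costly for every run, we will see whether dividing by its ratio works, adopting that correction only if it holds on new simulations.
7. We will seek an independent, direct measurement of amplification. Agreement with the early sweep or a competition assay will not count as confirmation, since models with quite different rates can satisfy both.

Our primary result will be the chemostat model's rate, reported under that model's name and set beside any direct measurement.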